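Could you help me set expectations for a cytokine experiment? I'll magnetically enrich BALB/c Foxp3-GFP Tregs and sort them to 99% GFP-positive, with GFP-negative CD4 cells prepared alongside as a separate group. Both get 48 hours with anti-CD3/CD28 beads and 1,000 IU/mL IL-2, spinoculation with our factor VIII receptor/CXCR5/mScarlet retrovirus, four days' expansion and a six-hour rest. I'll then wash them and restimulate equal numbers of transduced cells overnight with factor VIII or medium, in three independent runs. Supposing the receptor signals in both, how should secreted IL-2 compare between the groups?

The comparison turns on Foxp3, which represses the IL-2 gene even when the receptor signals well. Conventional CD4 cells have no such block, and six days of activation should leave them ready to secrete IL-2 on meeting factor VIII.

The main thing I'd weigh is whether the 1% of GFP-negative cells in your Treg sort could outgrow the rest. To erase the difference, they would need to become a large share of the culture. Even a rough allowance of two or three extra doublings takes them only to about 4–8%, and beads with 1,000 IU/mL IL-2 support Treg growth well. That could give a small IL-2 signal, but nothing approaching the conventional group. Checking GFP among mScarlet-positive cells at restimulation will show where you stand.

Tregs also consume IL-2 through CD25, so the supernatant reflects secretion minus uptake. That would widen the expected gap and mop up some of what contaminants make. Carryover from the expansion medium should be small after thorough washing, and your medium-only wells will reveal it.

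I'd expect a clear factor VIII-dependent rise in IL-2 from the conventional cells, with the Tregs at or near their medium-only background, plausibly tenfold or more lower as a rough estimate. Low IL-2 from the Tregs would be normal lineage behaviour and would not suggest a failed receptor. If you want positive evidence of signalling in those same wells, stain the cells for CD69 induction.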